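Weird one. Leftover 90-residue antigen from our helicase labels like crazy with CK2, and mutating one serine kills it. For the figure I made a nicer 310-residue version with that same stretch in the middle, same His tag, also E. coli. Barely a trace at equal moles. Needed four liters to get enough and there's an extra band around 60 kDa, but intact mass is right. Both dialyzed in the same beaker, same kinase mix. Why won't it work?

My bet is that the longer protein is misfolded and the 60 kDa band is GroEL. Poor yield plus a copurifying chaperone suggests that your boundaries cut through a domain, leaving the serine buried in soluble aggregates or chaperone complexes. Intact mass confirms identity but says nothing about folding, so this result is no reason to drop the site.

The other real possibility is that it folds properly and hides a serine that is exposed in the floppy antigen. In that case, the strong labeling could be a fragment artifact.

Gel filtration is the best first test. If the protein runs in the void or with the 60 kDa band, either stay with the antigen and its serine mutant, since mapping a site doesn't require a whole domain, or redesign the longer one around whole domains using AlphaFold and express it at 16 to 18 °C, perhaps as an MBP fusion. Washing the column with 5 mM ATP, 10 mM MgCl2 and 100 mM KCl can remove GroEL, but won't fix bad boundaries. If it's a clean monomer, look at whether the model puts the serine in structure, since CK2 prefers flexible, acidic stretches.

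Also mix both substrates in one reaction. If the antigen stops labeling, suspect nucleic acid carried by the helicase fragment, as polyanions inhibit CK2 and survive dialysis. Nuclease and a 1 M NaCl wash should clear it.

Before using the antigen for the figure, compare full-length wild-type and alanine mutant helicase immunoprecipitated from cells, dephosphorylating both before adding CK2.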